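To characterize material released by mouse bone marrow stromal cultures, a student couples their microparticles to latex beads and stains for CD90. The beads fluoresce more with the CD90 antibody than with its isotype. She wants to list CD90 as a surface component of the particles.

**Does the shift justify listing it?**

No. Antibodies can outstain isotypes even on particles without their antigen.

**Which comparison would justify it?**

She should apply the same antibody to equal amounts of identically processed particles from confirmed CD90-negative cells. Her sample must consistently exceed these by more than negative preparations vary.

**What do the beads require?**

Blocking does not always protect latex, so she should test the antibody on blocked, empty beads. If background remains, she can try staining and washing before coupling. Either order still requires the CD90-negative particles.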